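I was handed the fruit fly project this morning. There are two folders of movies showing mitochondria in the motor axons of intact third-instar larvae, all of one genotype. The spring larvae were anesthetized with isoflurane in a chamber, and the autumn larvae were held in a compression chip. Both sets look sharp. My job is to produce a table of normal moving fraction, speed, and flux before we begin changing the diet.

Ordinarily I would merge the folders for a larger sample, but that assumes the anesthetic leaves transport alone. I can't even assume it would only suppress movement. In worm touch neurons, levamisole makes about twice the proportion of mitochondria move while slowing their anterograde runs. The evidence there is slim, and I have another drug and animal, so I need my own calibration.

I'll record stage-matched larvae with chip only, anesthetic only, and both, at a fixed chip pressure. If the combined group follows the anesthetic group, I'll blame the drug. If it follows the chip group, I'll suspect mounting.

Every movie needs the same nerve region, duration, and displacement cutoff, with jitter below that cutoff and dim mitochondria equally visible. I'll take movers over total per larva and run an ANOVA with corrected pairwise tests. Speed and flux get their own columns, by direction.

The folders stay separate. I'll base the table on the drug-free recordings and use that preparation for the diet work.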